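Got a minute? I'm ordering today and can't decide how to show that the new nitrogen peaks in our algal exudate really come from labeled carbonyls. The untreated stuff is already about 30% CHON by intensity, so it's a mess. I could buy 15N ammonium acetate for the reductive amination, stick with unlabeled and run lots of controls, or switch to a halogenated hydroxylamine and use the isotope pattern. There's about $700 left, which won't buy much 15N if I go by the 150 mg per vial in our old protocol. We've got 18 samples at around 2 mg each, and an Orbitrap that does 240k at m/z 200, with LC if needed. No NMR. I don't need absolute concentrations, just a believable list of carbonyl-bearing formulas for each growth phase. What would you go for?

I'd buy the 15N ammonium acetate and scale the reaction down. Native 15N is only 0.37% of nitrogen, so the label stands out even against your CHON background. Assuming 40% oxygen, 150 mg per 2 mg sample is about 40 equivalents per oxygen, and too much salt and reductant can reduce labeling. Start near 10 equivalents, with 2 of cyanoborohydride: about 20 mg and 3 mg per mg of sample, in 0.5 mL dry methanol. At that scale, 1 g covers everything, including controls, and should fit your budget, but get a quote.

1. Pilot with unlabeled salt on pooled exudate for 48 hours. Your optimum may differ, so also try both reagents fivefold lower and higher, and pick the dose giving the largest CHON gain.
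2. Split each sample, leaving half untreated and reacting half with 98% or better 15N salt.
3. Include a reagent blank, a known ketone, and pooled exudate with 15N salt but no reductant, which exposes adducts and other nonreductive incorporation.
4. Desalt (acidify in a hood, as HCN can form), then look for products 2.0287 Da above their precursors in the same ion mode. Accept those found in replicates and absent from controls, beyond natural abundance.

Your resolution should separate 15N from 13C (6.3 mDa) up to roughly m/z 500 to 600. Add 15N to your assignment settings, and use LC if peaks overlap.

If every dose labels poorly, react longer, accepting lower carbon recovery, or switch to a brominated hydroxylamine, which needs no reductant but crowds the spectrum with doublets. Unlabeled amination is the last resort, since controls can't reliably separate products from coincident native CHON.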